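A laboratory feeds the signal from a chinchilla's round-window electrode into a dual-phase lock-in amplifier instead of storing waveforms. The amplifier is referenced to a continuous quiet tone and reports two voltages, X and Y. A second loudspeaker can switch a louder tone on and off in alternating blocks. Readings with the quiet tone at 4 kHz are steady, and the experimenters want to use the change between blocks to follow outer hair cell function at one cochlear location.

Most people would first tune the louder tone close to the quiet probe. To see why that gives little signal, write the output as a sum over places:

Z = X + iY = ∫ a(x) exp[iφ(x)] dx.

Here a is the electrode-weighted current amplitude and φ is its phase. The louder tone suppresses a fraction s(x), mainly near its own place, so

R = Z(off) − Z(on) = ∫ s(x) a(x) exp[iφ(x)] dx.

For a uniform patch of width L, across which phase changes linearly by θ,

|R| = saL |sin(θ/2)/(θ/2)|.

At the probe's peak, θ is large and contributions cancel. Expect R roughly 18 dB below Z(off) at 4 kHz. A lock-in cannot recover what cancels before reaching the electrode. More basally, θ is small, so a suppressor at 2.1 times the probe frequency leaves R only about 8 dB down.

Because s selects the patch, an 8.4-kHz suppressor tests the 8.4-kHz place. To test place F, suppress at F, reference the probe at F/2.1, and subtract X and Y separately. The decibel values are provisional, so measure both spacings on your rig.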